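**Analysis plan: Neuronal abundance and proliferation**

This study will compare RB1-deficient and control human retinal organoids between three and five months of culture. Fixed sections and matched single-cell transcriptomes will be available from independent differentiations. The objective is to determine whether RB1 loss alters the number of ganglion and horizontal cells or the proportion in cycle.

We will count lineage-positive cells as candidate neurons only when they lack a control-validated cone marker, imaged with Ki67 and nuclei in the same z-stack. Proliferating RB1-deficient cone precursors express ganglion and horizontal markers, potentially making a declining population appear to grow. Neither paired neuronal markers nor adjacent tumor maps reliably separate them.

Outcomes will be candidates per organoid and Ki67-positive candidates divided by all candidates. Because this rule lacks benchmarking, we will also report the cone-positive share of lineage-positive cells by antibody and genotype.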